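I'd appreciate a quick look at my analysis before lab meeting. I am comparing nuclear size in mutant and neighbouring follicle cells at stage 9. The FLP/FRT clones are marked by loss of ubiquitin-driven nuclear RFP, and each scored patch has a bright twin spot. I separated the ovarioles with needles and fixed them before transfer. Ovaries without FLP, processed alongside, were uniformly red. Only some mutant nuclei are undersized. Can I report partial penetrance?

Yes. Late follicle clones can show spurious partial penetrance when they are marked with actin-Gal4 and tub-Gal80, because non-mutant cells may turn green from stage 6. Your marker does not involve Gal4, so that restriction does not apply. Injury can mimic marker loss, but your gentle handling, twin spots and uniformly red controls already address it.

Compare mutant nuclei with red neighbours in the same region of each chamber, and define undersized from the control distribution. Report the affected fraction with a confidence interval, treating females as your replicates.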